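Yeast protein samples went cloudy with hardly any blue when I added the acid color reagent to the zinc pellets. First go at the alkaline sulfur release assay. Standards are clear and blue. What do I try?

Most likely, protein carried over with the zinc pellet and precipitated in the acid. Your standards show that the color reagents work. Spin the cloudy tubes at 12,000 g for five minutes and look. A blue supernatant means haze was hiding the color, so read it near 670 nm. A blue pellet means protein has bound the dye. No blue in either suggests interference or too little sulfide.

Next time, include about 0.12 M SDS in the digest to keep protein dissolved, avoiding potassium salts, which precipitate SDS. Remove the alkaline supernatant and wash the pellet twice, first with 1 mL of about 10 mM sodium hydroxide and then with water, resuspending fully. This removes protein and any reducing agents that suppress the color. Resuspend in water, add the color reagents, cap immediately, leave for 20 minutes and spin before reading.

In that run, try your current amount of protein and a quarter of it, each with and without a midrange sulfide spike added before digestion. If the spike recovers better with less protein, use the smaller load. If both recover poorly, check that about 40 mM zinc goes in before heating to trap the sulfide. If the spike recovers well but the sample stays pale, release is too low, so compare 30, 60 and 120 minutes at 90 to 95 °C in about 0.2 M trisodium phosphate, which tends to be more repeatable than sodium hydroxide. Omit any ascorbate, which is unnecessary and can lower the yield in hot alkali.

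Should cell wall debris keep spoiling the pellet, acidify the digest in a sealed vial in the hood, let the hydrogen sulfide diffuse into an inner cup of alkaline zinc acetate, and develop that instead.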